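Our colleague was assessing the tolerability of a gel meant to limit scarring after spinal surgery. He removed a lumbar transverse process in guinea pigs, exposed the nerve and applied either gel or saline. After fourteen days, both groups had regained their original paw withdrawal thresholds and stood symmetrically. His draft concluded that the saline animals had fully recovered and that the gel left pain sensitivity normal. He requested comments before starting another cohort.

Threshold testing records whether a paw withdraws near its limit, so it misses excessive reactions to forces that already hurt. Symmetrical standing does not exclude them either. Both groups could still be hyperalgesic. Support for this comes from rats and is inconsistent across labs, so he needs to check it in guinea pigs.

The next cohort should include naive animals, with both hind paws tested preoperatively and at fourteen days. He should apply ascending filaments well past threshold, five times each and at least five seconds apart, noting passive lifting. Responses score 0 (none), 1 (contraction only), 2 (withdrawal), 3 (moving away) or 4 (licking or biting).

For each session, he should integrate max(mean score − 1.2, 0) between the force that scored 1.2 preoperatively and the strongest filament. Hyperalgesia is the increase in area, floored at zero, although signed changes also need inspection.

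Recovery requires the confidence interval for the operated-versus-naive difference to exclude a meaningful excess, judged from naive repeatability. Otherwise, the saline animals remain surgical controls, and a four-week endpoint deserves consideration.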